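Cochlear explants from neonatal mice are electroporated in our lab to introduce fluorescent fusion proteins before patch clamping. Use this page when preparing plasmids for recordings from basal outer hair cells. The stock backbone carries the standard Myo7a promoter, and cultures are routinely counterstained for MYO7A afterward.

1. Swap the promoter for CAG. The stock promoter tracks canonical Myo7a, which is abundant in inner hair cells but fades from modest to nearly absent in outer hair cells between apex and base. Stronger pulses will not change that.
2. Identify hair cells by their bundles, because CAG also drives expression in supporting cells.
3. Confirm fusion protein fluorescence in basal outer hair cells on the recording day, because each delivery method needs validation. The counterstain cannot establish promoter activity, since their MYO7A probably comes from another start site.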